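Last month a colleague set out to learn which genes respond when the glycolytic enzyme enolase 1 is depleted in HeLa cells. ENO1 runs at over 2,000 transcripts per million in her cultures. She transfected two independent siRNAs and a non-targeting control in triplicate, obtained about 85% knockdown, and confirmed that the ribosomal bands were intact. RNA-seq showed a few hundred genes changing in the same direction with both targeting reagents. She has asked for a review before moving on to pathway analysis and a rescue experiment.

Her design is sound, and she can continue. An abundant target, clean rRNA and hundreds of changed genes would deserve suspicion if the knockdown had used DjCas13d. Target binding activates that enzyme to cut bystander RNAs, and a non-targeting guide cannot reproduce the effect. In that setting, hfCas13d would be the better choice even at slightly lower knockdown. Experience with those enzymes is mixed across labs, so anyone adopting them should check for loss of an untargeted reporter in their own cells.

She used siRNAs, however. These act through Argonaute, which does not become an indiscriminate nuclease when it finds its target. The abundance of ENO1 therefore gives no reason to discount her gene list or to add a collateral cleavage assay.

The usual concern with siRNA is repression of other messages through partial sequence matches, and she has addressed it sensibly by requiring two independent reagents to agree. She should run the pathway analysis on the shared genes, use all expressed genes as the background, and carry out the rescue with an siRNA-resistant construct as planned.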